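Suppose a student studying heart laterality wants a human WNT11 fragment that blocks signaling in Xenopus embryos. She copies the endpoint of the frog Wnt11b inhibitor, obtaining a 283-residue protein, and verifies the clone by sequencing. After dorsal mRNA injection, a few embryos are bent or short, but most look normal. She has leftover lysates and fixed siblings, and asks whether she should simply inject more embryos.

Before scaling up, she should compare endpoints. Matching cuts can behave differently in orthologs: human WNT11 accumulates poorly when stopped at 283 and works better at 271, although that sacrifices a conserved cysteine. The equivalent shortening makes frog Wnt11b worse.

She should prepare both human lengths, plus neighbors if possible, without added tails. Sibling embryos receive equal doses of these, full-length WNT11 or the frog inhibitor.

Two measurements decide the choice. The first is protein abundance, detected through an epitope shared by the human constructs, divided by the loading control and expressed relative to full-length protein. The second is pitx2c, classified as left, right, bilateral or absent. A good inhibitor accumulates well and enlarges the absent class, whereas overactivity mainly enlarges the bilateral class. Bent embryos cannot distinguish these effects.

Reduced organizer nodal1 after plasmid delivery, and rescue by wild-type ligand, would support her selection. Pilot rates then determine embryo numbers. Few endpoints have been examined, so 271 is a sensible favorite that a neighbor might still beat.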